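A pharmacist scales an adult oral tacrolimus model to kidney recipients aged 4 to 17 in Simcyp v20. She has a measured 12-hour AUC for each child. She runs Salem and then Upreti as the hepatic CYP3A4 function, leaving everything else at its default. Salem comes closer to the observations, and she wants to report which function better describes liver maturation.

**What would be wrong with declaring Salem the winner?**
The gut changed too. Salem defaults to maturing intestinal CYP3A4, and Upreti to no intestinal ontogeny. Understated gut activity can roughly double predicted tacrolimus AUC.

**What should she run?**
She should test each liver function with explicitly entered maturing, flat and Upreti gut curves, seeking predicted/observed ratios near one at every age.

**Should she simply adopt Upreti for both organs?**
No. It may remove most of the overprediction, but evidence is sparse and conflicting, so she must verify it against her patients' AUCs.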